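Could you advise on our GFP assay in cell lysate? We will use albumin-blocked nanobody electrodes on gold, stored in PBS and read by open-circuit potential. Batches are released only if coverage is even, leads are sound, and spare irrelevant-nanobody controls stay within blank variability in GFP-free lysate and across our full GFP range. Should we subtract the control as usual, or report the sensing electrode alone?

The choice turns on whether the reference has a response of its own, because subtraction would write that into your result. Nanobody controls sometimes do. Their potential can rise after exposure to proteins that rinse away, unnoticed in buffer blanks, and an overnight soak in 10 nM lysozyme is then the first remedy to try.

For that error to arise, however, your lysate or your GFP would have to shift the control. Your release rule tests both, so any batch that reaches you has passed the relevant protein challenge. Keep storing in PBS, with no added conditioning, and subtract as usual to remove the drift that the electrodes share.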